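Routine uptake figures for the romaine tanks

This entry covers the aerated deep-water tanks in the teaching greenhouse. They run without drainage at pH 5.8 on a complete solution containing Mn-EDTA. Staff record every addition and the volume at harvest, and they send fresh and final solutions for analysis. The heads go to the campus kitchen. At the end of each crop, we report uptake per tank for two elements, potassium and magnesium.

Solution records can badly overstate uptake when the element is manganese, because anything from none to over half of the depleted amount may be missing from the plants. This report covers only potassium and magnesium, whose budgets normally close within about 10%. Use the ordinary subtraction.

1. Multiply the starting volume and each refill volume by their measured concentrations, and add the results. Measured values catch mixing errors that the recipe would hide.
2. Include anything supplied through pH adjustment. Potassium hydroxide adds potassium, and omitting it would make uptake look too small.
3. Multiply the harvest volume by the final concentration. Water levels change, so concentration alone does not show how much remains.
4. Subtract the remainder from the total supplied. For example, 30 g of potassium supplied and 8 g remaining gives an uptake of about 22 g.
5. Report both values as uptake estimated from solution depletion, so readers know their basis. No tissue analysis is needed for this purpose, and the heads can go to the kitchen.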